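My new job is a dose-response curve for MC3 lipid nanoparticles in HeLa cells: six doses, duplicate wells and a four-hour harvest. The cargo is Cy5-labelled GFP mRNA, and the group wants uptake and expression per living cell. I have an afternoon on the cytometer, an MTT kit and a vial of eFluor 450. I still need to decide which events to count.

The thing I'm titrating could also change which cells belong in my denominator. If a treatment disables cells and my health test recognises only some of them, the remainder will dilute the response, perhaps more at each step. I could see Cy5 keep rising while GFP levels off, and announce that endosomal escape saturates when I was really accumulating damaged cells.

That is a real possibility with these particles. Within hours they can produce cells with lower forward scatter that hold nearly as much cargo as their neighbours and make almost no reporter. At 1:2,500, eFluor 450 picks out about half, and staining longer doesn't help. MTT can show little toxicity this early, too. Propidium iodide (PI) and Annexin V pick out essentially all of them.

At every dose, then, I'll gate main and low-forward-scatter singlets separately, using untreated cells as my reference. Unfixed aliquots will get 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 20 minutes at room temperature in the dark, followed by dilution and no wash. I'll back-gate the Cy5-positive, GFP-negative events before interpreting them. The curve will use only unstained main-population cells, with the damaged fraction plotted beside it.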